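Blue resazurin turns pink and fluorescent when living cells reduce it, so its signal is used to estimate cell number. In hormone-deprived prostate cancer monolayers, however, anti-androgen drugs can raise the signal without adding any cells, apparently because each cell converts more dye.

A bacterial viability test can err the other way. Its dye enters permeable cells and prevents their DNA from being amplified. When an enhancer is included, resistant E. coli exposed to ampicillin can score as killed, perhaps because sublethal wall stress lets dye in.

In both, the treatment seems to change a step between the biology and the reading.

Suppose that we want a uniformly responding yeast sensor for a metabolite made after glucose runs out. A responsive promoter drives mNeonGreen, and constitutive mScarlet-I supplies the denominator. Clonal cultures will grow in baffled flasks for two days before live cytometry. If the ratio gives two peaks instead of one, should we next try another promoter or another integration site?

Both changes assume that the fault lies in expression. But glucose exhaustion corresponds to the drugs above, and light emission to dye conversion or entry. If emission fails in some cells, they will pass for poor producers, and we may discard a good promoter.

The analogies cannot say which color will fail, so that takes knowledge of yeast. Without glucose, a fraction of cells becomes strongly acidic. Despite similar commonly quoted pKa values, mNeonGreen dims, probably through acid quenching, whereas mScarlet-I remains bright. Two peaks can thus arise from one level of promoter activity.

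Change the fluorophore next. Use mScarlet-I as the sensor's output, confirm its response to a known stimulus, and divide red height by forward-scatter height after excluding doublets and budding cells. Take constitutive controls of each color through the same culture. If green splits there too, the original peaks are no evidence of a metabolite difference. Constitutive red should track scatter and give a single peak when divided by it.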